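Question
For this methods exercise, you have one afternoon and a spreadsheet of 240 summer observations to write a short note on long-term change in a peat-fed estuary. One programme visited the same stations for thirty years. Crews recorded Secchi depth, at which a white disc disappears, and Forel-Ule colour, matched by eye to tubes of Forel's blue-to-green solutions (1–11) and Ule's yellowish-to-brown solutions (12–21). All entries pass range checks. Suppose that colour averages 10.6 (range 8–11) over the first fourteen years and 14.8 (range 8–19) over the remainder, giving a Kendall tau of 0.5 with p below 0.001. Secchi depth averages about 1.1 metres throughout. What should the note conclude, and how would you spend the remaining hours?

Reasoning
At first sight this looks like browning, which would be believable with peat upstream. The stations and season are constant, so a change in where or when people sampled is an unlikely explanation. Different observers might disagree by a class or two, but hardly four. The steady Secchi depth gives me pause, although it cannot settle anything, because sediment could control clarity while dissolved material changes the hue.

Look at the early numbers, though. A mean of 10.6 with a maximum of 11 requires at least 60% of those readings to be exactly 11. For fourteen years the values pile up there and never reach 12, and 11 is precisely where Forel's tubes end and Ule's begin. Would peat-fed water with about a metre of visibility never once look yellowish or brown? Later the maximum jumps to 19 while the minimum stays at 8.

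Matching by eye only works if the crew has a tube resembling the water. If early crews carried just Forel's set, brown water would be entered as the nearest available colour, 11, and pass every range check. Adding Ule's tubes would then produce both the rise and the impressive tau in an unchanged estuary. I think that is much the likeliest explanation, though the spreadsheet cannot prove which kit they carried.

We can still put both periods on a common footing. I would spend the first hour recoding everything above 11 as 11 and plotting the yearly share at that ceiling, station by station. A steady share would mean no detectable change in the comparable part of the scale, though browning beyond it would remain invisible. Next I would examine the years after values above 11 first appear for a trend of their own, and use the remaining time to write.

Our note should conclude that the apparent colour shift probably reflects an extension of the scale, that these data do not establish thirty-year browning, and that average clarity stayed near 1.1 metres.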